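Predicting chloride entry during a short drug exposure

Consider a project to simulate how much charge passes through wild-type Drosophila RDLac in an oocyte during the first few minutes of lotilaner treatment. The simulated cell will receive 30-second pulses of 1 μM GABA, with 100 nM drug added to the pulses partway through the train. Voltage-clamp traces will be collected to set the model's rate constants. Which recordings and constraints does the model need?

Most modelers would start with one blocking step, tuned to the IC50 of about 25 nM. Such a model can only reduce current, whereas lotilaner under these conditions increases the first peak by about 30% on average before depressing the second. The IC50 belongs to a different protocol, with preincubation, cumulative dosing and 10 μM GABA.

Collect onset traces directly. At −80 mV, give unexposed cells five GABA pulses a minute apart, verify a settled baseline, and follow with at least two co-applications without pretreatment. Scale the traces to the fifth baseline pulse and average about ten cells, preserving pulse order. Check the assay in other cells with 100 nM fipronil, which should block immediately, and 100 nM pure inactive enantiomer, which should stay within about 10% of baseline.

Migration from an enhancing position to an inhibitory site is one candidate scheme, though only a conjecture. Use a model to predict charge only when it reproduces each pulse's time course, including the enlarged first peak and the currents at 30 seconds.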